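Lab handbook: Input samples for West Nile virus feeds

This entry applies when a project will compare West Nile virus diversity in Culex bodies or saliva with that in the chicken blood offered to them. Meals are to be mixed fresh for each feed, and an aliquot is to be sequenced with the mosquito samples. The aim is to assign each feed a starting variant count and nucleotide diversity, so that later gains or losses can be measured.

1. **Compare all twelve substitution types before approving any meal as a baseline.** Take existing reads from every batch and the mosquitoes sequenced with it, subsample to one depth, and apply identical calling thresholds. Express each type as calls per covered site of the starting base. The reason is that chikungunya virus in heparinized sheep blood can give a batch roughly three to five times the normal variant count, mostly through low-frequency G>U. We do not know that our system does the same, but an unnoticed excess would overstate losses and mask gains.

2. **Leave every substitution type in for this comparison.** G>U, written G>T by most software, includes real mutations, so removing it routinely would throw away good data.

3. **Make no exemptions for recipe, library kit or entropy.** In the chikungunya system, identically prepared batches differ, the excess appears with enzymatic fragmentation, and Shannon entropy scarcely moves. Normal mosquito samples on the same lane do not clear a meal either.

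4. **Read the profiles side by side.** A meal passes when its G>U is about as low as in the other meals and the mosquitoes. If G>U is conspicuous, flag the batch and note the allele frequencies involved. Do not enter a cause in the log, because the profile cannot identify one.

5. **Seek a stand-in for a flagged batch.** Try a passing meal from the same stock first, because it should represent the same virus population. The stock is also eligible if it passes step 4. This step and the next are sensible attempts whose success has not been established.

6. **Filter only when there is no stand-in.** Exclude G>U calls at the affected frequencies from meals and mosquitoes, so that both are measured alike. True variants will be removed as well, so report both sets of values and rely on findings common to them.

7. **Record the baseline chosen for each feed.** Later users need to know what their comparisons rest on. For every meal that passes, enter its unfiltered values and proceed.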